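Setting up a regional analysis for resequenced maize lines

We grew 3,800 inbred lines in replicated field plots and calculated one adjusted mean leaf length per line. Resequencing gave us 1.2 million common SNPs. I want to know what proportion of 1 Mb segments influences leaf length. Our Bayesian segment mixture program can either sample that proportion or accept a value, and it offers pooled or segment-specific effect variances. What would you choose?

Best answer: Thin to roughly 50,000 evenly spaced SNPs and sample the proportion there, with the pooled variance. Then enter its posterior mean as the fixed value for all 1.2 million. When variants so greatly exceed lines, sampling it with a pooled variance can bring nearly every segment into the model, while segment-specific variances tend to return whatever you started with. Distrust a pilot that approaches one or changes between starts of 0.04 and 0.4. This has little validation, so first test it on a trait simulated from your lines with a known proportion.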